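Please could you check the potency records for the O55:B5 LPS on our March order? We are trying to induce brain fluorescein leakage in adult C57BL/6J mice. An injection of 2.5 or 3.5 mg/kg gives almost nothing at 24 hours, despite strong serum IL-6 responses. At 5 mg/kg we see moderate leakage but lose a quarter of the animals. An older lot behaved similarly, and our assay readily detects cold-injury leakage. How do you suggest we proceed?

I can't access your order records, so ask the supplier for the lot's certificate of analysis (EU/mg). However, strong IL-6 responses and two similar lots suggest the problem is single dosing, which often opens the barrier only near lethal levels.

- With veterinary and protocol approval, try 2 mg/kg i.p. on two consecutive days, measuring 24 hours after the second dose. Inject one hour after lights-off, under red light, since morning dosing can give much less leak. Results vary between labs, so confirm leakage and survival in a small pilot with time-matched controls.
- If that fails, try injections at 0, 6 and 24 hours, measuring at 28 hours. B6 may not tolerate the usual 3 mg/kg each time, so pilot 1 mg/kg first.
- Provide warmth, fluids and wet mash, with temperature checks and humane endpoints.
- Perfuse thoroughly and normalize to plasma fluorescein, since LPS slows renal clearance.

If leakage remains marginal, try radiolabelled sucrose or biocytin-TMR. Cold injury produces a much larger leak, so your assay could still miss a subtle one.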